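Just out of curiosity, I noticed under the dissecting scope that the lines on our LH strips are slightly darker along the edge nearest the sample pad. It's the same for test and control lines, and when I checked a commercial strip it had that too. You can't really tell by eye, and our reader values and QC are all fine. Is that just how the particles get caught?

Yes, that's just how the particles get caught, and it's normal. Conjugate flowing up from the sample pad meets the upstream edge of each line first, and with a fast-binding, densely coated capture antibody, much of it sticks straight away. Fewer particles are left to bind further across the line, so the colour tails off towards the wick.

The control line captures particles from the same direction, which is why it looks the same, as does the commercial strip. The effect tends to be more obvious with high-affinity antibodies, higher coating concentrations or slower membranes, and it can even out with strong samples as the front edge fills up.

With your reader values and QC fine, there's nothing to change. It's worth saving a photo through the scope as a reference for what a good lot looks like.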